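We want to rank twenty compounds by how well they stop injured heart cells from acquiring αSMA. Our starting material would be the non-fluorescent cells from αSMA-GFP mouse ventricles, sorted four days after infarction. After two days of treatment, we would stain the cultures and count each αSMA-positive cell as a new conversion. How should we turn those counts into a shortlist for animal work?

First fix the baseline, because your starting cells will include ones that already contain αSMA. In these hearts at day 4, green cells mostly have the protein, but roughly four fifths of the cells that have it are not green. You would score existing positives as conversions.

Reporter and protein agree closely both ways by day 10, although you lose the early response. Sort then, and stain an aliquot of the non-green fraction at plating, expecting few positives. Subtract that starting percentage from each final percentage, and rank compounds against vehicle.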